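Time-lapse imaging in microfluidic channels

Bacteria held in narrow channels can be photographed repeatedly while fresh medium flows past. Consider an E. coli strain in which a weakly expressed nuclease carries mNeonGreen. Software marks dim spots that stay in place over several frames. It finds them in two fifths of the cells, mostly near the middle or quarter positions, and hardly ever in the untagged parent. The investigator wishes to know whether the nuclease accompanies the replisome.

Automated scoring does not establish what a spot is made of. The parent strain reveals autofluorescence and noise, but contains no free fluorescent protein. At low expression, unfused protein can yield seemingly immobile spots in about three cells in ten, even when the parent gives less than one in a hundred.

The essential control is therefore a strain with the nuclease coding sequence removed from the fusion, leaving mNeonGreen under the same transcription and translation signals. Build one for every promoter studied, check that brightness and growth are comparable, and analyse it with identical settings. Reports differ between laboratories and the origin of these spots is uncertain, so measure the background on your own device.

Next, establish sensitivity by tagging replisome subunits of known stoichiometry, such as DnaX, at about three copies, and HolA, at one. The lowest copy number distinguishable from background gives the working limit.

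Then image washed stationary-phase cells supplied with salts alone, confirming that they do not grow. The replisome markers should fall to background. Temperature-sensitive mutants are a risky substitute, since heating to 42°C can itself reduce foci.

Score stable and transient spots separately in independent experiments. If f and b are the fractions with stable spots in the fusion and fluorophore-only strains, (f − b)/(1 − b) approximates the fraction with specific foci, assuming the two kinds arise independently. Differences of a few percentage points are within ordinary scatter. Location adds little: the chance of falling in the midcell and quarter-cell windows is their combined length divided by nucleoid length, which can be around four fifths.

Conclude that binding is replication-associated only when the growing fusion strain exceeds both controls. An excess that survives without replication might reflect nonspecific DNA binding or slow diffusion. With no excess, report no binding detected at the calibrated limit. Fewer copies, brief visits and occupancy of a minority of forks remain possible.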